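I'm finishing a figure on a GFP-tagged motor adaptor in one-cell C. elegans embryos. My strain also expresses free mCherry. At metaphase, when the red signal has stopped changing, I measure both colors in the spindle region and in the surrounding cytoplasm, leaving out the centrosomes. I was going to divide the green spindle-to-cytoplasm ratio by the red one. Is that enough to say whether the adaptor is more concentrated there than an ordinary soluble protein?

**Best answer:** Yes, your calculation suits that question. Such a division goes wrong when the reference itself builds up around the spindle. Injected dextran does this in worm embryos after the nuclear envelope breaks down, and it can cancel a real protein signal. People who need an injected reference should therefore try polyethylene glycol first.

Your reference is free mCherry, and free fluorescent proteins do not show that buildup. You have no reason to inject anything.

Subtract background from all four measurements, then calculate this for each embryo:

E = (green spindle/green cytoplasm)/(red spindle/red cytoplasm).

Use identical regions and the same frame for both colors. Show the two individual ratios beside E. The red one should lie near one, leaving E close to the uncorrected green ratio. If E is consistently above one across embryos, you can call the adaptor enriched.

Keep the claim to the metaphase level. Free mCherry enters intact nuclei, so it cannot provide a baseline for entry timing, and enrichment alone does not demonstrate specific binding.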